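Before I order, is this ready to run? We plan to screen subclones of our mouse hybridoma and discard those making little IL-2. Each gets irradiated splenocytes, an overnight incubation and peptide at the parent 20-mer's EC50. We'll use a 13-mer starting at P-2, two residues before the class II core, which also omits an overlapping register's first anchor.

Not quite. You're carrying a dose over from an intact molecule to a shortened one. Parts outside a recognised site can hold it in a productive position, so removing them may reduce activity. The protein Bcl-xL, for instance, stays folded without its membrane anchor but stops inhibiting a calcium channel, possibly through lost positioning.

Your discarded piece is the upstream flank. If it contributes, your dose will be too low and you'll throw away good subclones.

Native P-4 and P-3 can be worth severalfold in potency, and glycine padding recovers only some of that. Order the peptide from P-4, even with the rival anchor included, since cutting can cost more than competition. Epitopes vary, so confirm its EC50 and maximum against the parent before setting the screening dose.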